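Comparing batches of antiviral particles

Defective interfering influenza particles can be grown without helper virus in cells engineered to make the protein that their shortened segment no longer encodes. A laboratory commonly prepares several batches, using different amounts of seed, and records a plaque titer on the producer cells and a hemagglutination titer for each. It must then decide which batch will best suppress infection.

Choose by measured interference. Because the cells supply the missing protein, the shortened segment is dispensable, and both titers count particles without it. These probably multiply after very sparse seeding, which can weaken suppression over tenfold despite normal titers. Divide deletion-junction RNA copies by the mean copies of two essential segments; a falling ratio suggests loss. Then test batches in non-complementing cells at a challenge multiplicity near 0.01, counting released plaques on non-complementing cells. Begin production near 0.01 plaque-forming units per cell, but compare neighboring values, since evidence for that optimum is limited.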